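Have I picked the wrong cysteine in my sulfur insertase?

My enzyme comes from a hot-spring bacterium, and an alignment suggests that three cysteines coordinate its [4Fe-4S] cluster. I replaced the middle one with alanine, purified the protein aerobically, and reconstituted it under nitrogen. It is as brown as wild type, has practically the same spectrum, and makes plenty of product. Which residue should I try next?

The usual test expects one substitution to abolish the cluster, but reconstitution can hide the damage. A true ligand variant may regain nearly full absorbance and about two-thirds of normal activity.

Keep your candidate. Scan fresh variant and wild type before reconstitution, with equal air exposure, and compare their A410/A280 ratios. Look for a deficit that shrinks after reconstitution and desalting. Then make the remaining singles, all doubles and the triple. Progressive activity loss in folded proteins supports the assignment. Precedents are few, so let that series decide.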